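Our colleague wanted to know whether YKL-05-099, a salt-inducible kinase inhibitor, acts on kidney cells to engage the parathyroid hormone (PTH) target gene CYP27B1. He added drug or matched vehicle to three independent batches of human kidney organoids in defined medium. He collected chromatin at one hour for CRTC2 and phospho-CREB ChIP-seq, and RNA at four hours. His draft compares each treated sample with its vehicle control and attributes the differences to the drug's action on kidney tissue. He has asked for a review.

The comparison is appropriate, and he should proceed.

This kind of attribution needs extra care when the drug is given to a living animal. There, YKL-05-099 can raise circulating PTH, and the resulting enhancer phospho-CREB can rival the response to injected hormone. One would then follow PTH and FGF23 over time and compare an unrelated inhibitor, such as SK-124, that can recruit CRTC2 without a PTH rise. The evidence for that rise varies among laboratories, so he should check serum himself if he later moves into mice.

His material, however, is kidney organoids in defined medium. They have no parathyroid glands for the drug to stimulate, so neither a PTH time course nor receptor blockade is needed. The standard analysis applies.

1. Check library quality, enrichment over input, and agreement among batches for each antibody.

2. Define one set of candidate enhancer regions for all samples, and normalize read density consistently.

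3. For each region and factor, divide the treated density by the vehicle density from the same batch. Report the ratios and their spread, treating batches as the replicates.

4. Examine the raw counts behind large ratios. A nearly empty vehicle track can make a modest gain look dramatic.

5. Compare CYP27B1 mRNA between drug and vehicle, and ask whether the later expression change agrees with the earlier binding. Agreement supports a link without proving that any one enhancer is required.

6. Interpret the factors through the intracellular pathway. Inhibiting these kinases should free CRTC2 with little change in phospho-CREB. Any departure from that pattern needs an explanation within the culture or the assay.

He can report reproducible differences as effects of the compound on kidney tissue at the concentration and times tested. A stronger claim about exactly which kinase is responsible would require the usual selectivity controls, but his present claim fits his design.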